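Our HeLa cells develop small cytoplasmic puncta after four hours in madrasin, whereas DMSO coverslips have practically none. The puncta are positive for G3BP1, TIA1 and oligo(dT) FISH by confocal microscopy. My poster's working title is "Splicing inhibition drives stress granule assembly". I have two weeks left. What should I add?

Hold that title. Madrasin puncta lack eIF3b, eIF4B and RPS6, resist cycloheximide and ISRIB, and have not been traced to splicing inhibition. Check yours beside arsenite granules using those three stains, cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h). Call them "stress-like granules".

Above all, pretreat with vehicle or isoginkgetin (start at 100 μM, 4 h, and titrate), each with and without 0.25 mM arsenite during the closing 30 min. Count granule-positive cells. Expect splicing inhibition to suppress assembly, which only the stressed pair can show.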